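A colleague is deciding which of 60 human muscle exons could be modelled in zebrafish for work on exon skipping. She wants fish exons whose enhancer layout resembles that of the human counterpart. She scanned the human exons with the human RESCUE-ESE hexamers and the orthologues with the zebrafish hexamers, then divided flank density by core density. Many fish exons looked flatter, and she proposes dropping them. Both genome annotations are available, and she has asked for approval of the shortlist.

The shortlist should wait, because the flat profiles may come from the fish motif list. Many verified enhancers are rich in A and poor in C, whereas most zebrafish hexamers are the reverse. They also favour amino acids that fish exons avoid near their ends, even though those ends closely resemble mammalian ones. Dividing by the core cannot rescue motifs that follow the wrong gradient.

She should test both lists on genome-wide internal exons before ranking anything.

1. Separate shared hexamers from species-specific ones. Compare the base composition of each group with coding sequence and verified enhancers.

2. Obtain boundary trends without using motifs. Trim exons to whole codons and cut them in half, so that no codon is counted twice. For each end, regress amino acid frequency on distance across codons 2 to 34. Treat the twofold and fourfold blocks of leucine, arginine and serine separately, making 23 groups.

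3. Count each group's codons in all frames of the hexamers. Convert the count to (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies.

4. Rank-correlate these scores with the slopes. This is the deciding check. Groups preferred near boundaries have negative slopes, so a credible list gives a negative correlation.

5. Correlate fish slopes with human slopes. If they agree while one list has odd composition and a positive sign, suspect that list.

6. Replace a failing list by scanning both species with the shared hexamers and then with the human set, first repeating step 4 on each. Both are needed because only a few dozen hexamers are shared.

7. Recalculate matches per hexamer window, compare each flank with its core and rebuild the shortlist.

No exon should be dropped for a difference that depends on the list. She should report the fish-specific motifs separately, as some might be real enhancers at weak splice sites. The substitute sets lack functional validation in fish, so a minigene assay would be sensible for her final choices.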